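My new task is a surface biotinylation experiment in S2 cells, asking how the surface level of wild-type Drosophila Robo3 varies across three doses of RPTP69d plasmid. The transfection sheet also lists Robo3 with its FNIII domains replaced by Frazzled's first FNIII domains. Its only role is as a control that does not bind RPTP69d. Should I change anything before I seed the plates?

This chimera causes trouble when someone treats it as uncleavable Robo3. Its cleavage pattern in culture matches wild type, and it lacks detectable RPTP69d binding, so its phenotypes cannot be pinned on blocked shedding. Here, though, it is on the sheet purely as a non-binder. That is a property it has, and nothing in my question requires it to resist a protease. I have no reason to map a cut or redesign it.

I will transfect each receptor with the three RPTP69d doses and with none, evening out total DNA with empty vector. Then I will label intact cells in the cold, quench, lyse, set aside an input sample and collect the biotinylated proteins on streptavidin beads. Surface fraction is bead-bound Robo3 over input Robo3, corrected for how much of each I load.

Each receptor gets compared with its own baseline without added RPTP69d. I expect an increase for wild type and none for the chimera. The control suits its job, and I will seed the plates as planned.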